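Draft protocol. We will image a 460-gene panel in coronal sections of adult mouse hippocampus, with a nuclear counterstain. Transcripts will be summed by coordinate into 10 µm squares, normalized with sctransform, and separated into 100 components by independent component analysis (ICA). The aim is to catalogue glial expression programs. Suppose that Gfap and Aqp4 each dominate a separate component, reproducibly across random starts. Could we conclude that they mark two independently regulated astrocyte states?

Comments. Most readers will worry about faulty cell outlines around branching astrocytes, but counts are assigned by coordinate, so no outlines enter the analysis.

I am more concerned by how little each observation holds. A method that groups variables by their joint rise and fall needs to see them together. When each sample catches only a few scraps, related variables can look unrelated, and each may be reported as a source of its own.

Here the samples are squares holding fragments of cells. That is probably why, with a few hundred genes at 10 µm, you can expect around half the components to rest on three genes or fewer. Gfap and Aqp4 could separate even if the same astrocytes express both, and you would report two states where there is one. Agreement across starts doesn't help, since one abundant gene can form a stable component.

The conclusion therefore wouldn't follow. Bins of about 40 µm still recover astrocytes as a multigene signature, because ICA can unmix cells that share a bin. Set the width before interpreting any split:

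1. Grid at 10, 20, 30, 40, 60 and 90 µm, drop bins with fewer than five transcripts, and repeat the analysis.
2. Count each component's contributors, meaning genes whose loadings lie at least three standard deviations from its mean loading.
3. Plot against width the fractions of components with one contributor and with at most three.
4. Work safely above the width where these rise sharply, and pursue two states only if each has several coherent markers there.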